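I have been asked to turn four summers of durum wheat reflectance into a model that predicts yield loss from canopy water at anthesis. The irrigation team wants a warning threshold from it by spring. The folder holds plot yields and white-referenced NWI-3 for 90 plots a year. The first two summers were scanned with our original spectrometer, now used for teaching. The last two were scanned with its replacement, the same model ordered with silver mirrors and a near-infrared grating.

A quick pooled regression could build an instrument step into the threshold, so that warnings come too early or too late. Different optics can offset NWI-3 = (R970 − R880)/(R970 + R880) despite the white panel. Evidence on how much is thin, so I need our own measurement before modeling.

I will borrow the teaching unit and run both simultaneously over wet through dry plots, matching height, field of view, panel, and smoothing. The replacement will be my reference, since it will trigger the warnings. For each plot I will graph d = new − old against the pair's mean. If there is no trend, I add mean d to the first two summers. If there is one, I convert them by Deming regression. Corrected differences on fresh plots from another day should center on zero.

Only then will I fit yield loss, carrying the calibration uncertainty into the threshold. If pairing proves impossible, I will use just the last two summers and call the threshold provisional.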